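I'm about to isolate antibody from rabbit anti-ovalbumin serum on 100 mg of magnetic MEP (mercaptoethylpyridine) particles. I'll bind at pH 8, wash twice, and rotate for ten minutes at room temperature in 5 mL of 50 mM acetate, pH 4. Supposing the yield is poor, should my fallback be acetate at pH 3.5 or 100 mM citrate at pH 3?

Look first at the proportions: a lot of adsorbent sits in a little weak buffer that is never renewed. In such mixtures, freed protein readily reattaches, and the liquid may have too little capacity to change the surface as intended.

You have 20 mg of particles per mL, where 50 mM acetate can release less than a fifth of the bound antibody. Both fallbacks may do equally badly, and you could discard most of your antibody believing it unrecoverable.

Stay at pH 4 and strengthen the acetate, since its concentration, and that of the particles, can outweigh further acidification. Ten minutes in 5 mL of 0.5 M can free roughly three quarters, at about 75% purity. This probably reflects buffering, salt weakening the binding, or both. Findings elsewhere are mixed, so test 0.05, 0.1, 0.5 and 1 M on aliquots at 20 mg/mL, measuring antibody specifically and checking albumin by SDS-PAGE. Take the weakest that meets your target, because at 1 M elution may add no purification and the eluate can precipitate after freezing and thawing.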